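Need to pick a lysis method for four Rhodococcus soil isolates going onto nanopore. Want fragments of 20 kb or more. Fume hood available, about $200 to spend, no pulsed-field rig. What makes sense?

I'd use lysozyme followed by SDS and proteinase K, then a gentle phenol/chloroform extraction. It routinely gives fragments above 20 kb and should fit your budget if you have basic reagents. Rhodococcus has a tough, mycolic acid-rich wall, so the pretreatment matters most. Avoid bead beating, which shears too much.

Grow 10 ml of each isolate to mid or late log phase, adding glycine to about 1 to 2% for the last few doublings to weaken the wall. Sensitivity varies, so keep a culture without it too. Wash the cells, freeze and thaw the pellet, and resuspend thoroughly in 1 ml of 50 mM Tris pH 8, 10 mM EDTA and 10% sucrose. Add fresh lysozyme to 10 to 20 mg/ml and RNase A to 0.1 mg/ml, and incubate at 37°C for two hours.

Before committing each tube, mix a drop with SDS. It should turn stringy, and if it doesn't, continue the lysozyme, overnight if necessary. Then add SDS to 1% and proteinase K to 0.2 mg/ml, and hold at 55°C for two hours. Extract in the hood with pH 8 phenol/chloroform, then chloroform, mixing by slow inversion. Add a tenth volume of 3 M sodium acetate and 0.7 volumes of isopropanol, spool the DNA, rinse in 70% ethanol and dissolve overnight in 10 mM Tris. Use wide-bore tips throughout.

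For mucoid isolates, add a CTAB cleanup at 0.7 M NaCl before extraction to remove polysaccharide. If one resists lysozyme, grind it under liquid nitrogen, accepting somewhat shorter fragments. Or borrow some Zymolyase, which with detergents can open the related Corynebacterium glutamicum, possibly through the protease it contains. It's unproven in Rhodococcus, so pilot one pellet and check viscosity and fragment size. Use 30 units in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, for 30 minutes at 50°C, then three hours at 37°C. A high molecular weight kit avoids phenol, but would consume most of your budget and still need the pretreatment.

You can manage without pulsed-field. Run a 0.5% gel slowly beside uncut lambda and a lambda HindIII digest, looking for DNA at or above the 23 kb band with little smear. Aim for A260/280 near 1.8 and A260/230 around 2, quantify by Qubit, and use ligation barcoding to preserve length.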